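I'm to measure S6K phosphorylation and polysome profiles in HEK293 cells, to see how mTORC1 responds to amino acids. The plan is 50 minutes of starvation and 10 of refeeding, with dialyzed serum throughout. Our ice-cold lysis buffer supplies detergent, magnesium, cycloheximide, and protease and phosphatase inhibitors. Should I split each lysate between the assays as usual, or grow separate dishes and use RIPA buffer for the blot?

The obvious worry is that serum will supply amino acids during starvation, but ours is dialyzed.

What makes me pause is a broad inhibitor in an experiment meant to isolate one input. If it alters another regulator of my readout, I'll mistake that effect for part of the response. Living cells given cycloheximide stop replacing NPRL2, part of the GATOR1 brake on mTORC1. The tagged, overexpressed protein halves in about 15 minutes, so even a brief treatment might raise phosphorylation independently of amino acids.

That needs time during which intact cells keep degrading protein and signalling while unable to translate. Mine first meet the drug as they are broken open in the cold, after the response has happened. There is no such interval, so separate dishes would only add variation. I'll split each lysate and compare phospho-T389 over total S6K in refed and starved samples.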